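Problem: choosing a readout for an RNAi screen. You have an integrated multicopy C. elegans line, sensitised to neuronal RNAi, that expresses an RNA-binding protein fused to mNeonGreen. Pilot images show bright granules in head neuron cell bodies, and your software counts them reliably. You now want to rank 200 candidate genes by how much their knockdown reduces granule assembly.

Action: establish what makes the granules before screening. Despite being monomeric in vitro, mNeonGreen alone can form largely immobile foci in worm neuronal cell bodies. Your hits could simply be genes that affect tag aggregation. Reducing copy number may only weaken these foci, and moving the tag leaves their cause in place.

First, express unfused mNeonGreen with the same promoter, at the same level, in the same neurons at the same age. Compare the size and frequency of foci in unsaturated images.

Next, rebuild the fusion with monomeric EYFP, confirming A206K. This tag stays diffuse even when overexpressed, whereas ordinary EYFP and mCherry can aggregate. Compare the two fusions at similar expression, ideally from single copies or the endogenous locus.

Screen with the monomeric EYFP line if granules persist near native levels, are absent from its tag-only control and agree with a granule marker or antibody. Otherwise, treat them as possible tag aggregates and hold the screen. Evidence for this artefact is limited, so let your own controls decide.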